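Multiply every charge in a simulation by the customary 0.8, and magnesium binds acetate acceptably while calcium can bind too weakly, probably because real calcium keeps more of its charge. The model then shows a false preference for magnesium.

In eggplant breeding, some lines yield only shapeless tissue when their anthers are cultured on standard medium, yet make embryos on another recipe, for unknown reasons. The mechanisms differ, but in both cases a uniform test shortchanges the candidate it suits less.

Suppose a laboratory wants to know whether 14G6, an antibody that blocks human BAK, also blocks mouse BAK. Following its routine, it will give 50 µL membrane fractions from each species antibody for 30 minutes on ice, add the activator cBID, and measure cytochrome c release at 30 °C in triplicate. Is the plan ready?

Here, too, a newcomer inherits another candidate's conditions, so a poor fit could pass for inability. Ice corresponds to the scaling factor or the standard medium. This antibody binds mouse BAK slowly, possibly because a loop must move aside, and cold leaves much of it unbound. Warming after cBID is too late, since release is irreversible. The antibody would look human-specific.

The plan needs another arm. Pre-incubate both species with 0.1 mg/mL antibody for 30 minutes at 30 °C before adding cBID. Include warmed samples without activator, with and without antibody, and confirm binding by native gel shift. Only then judge species reactivity.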